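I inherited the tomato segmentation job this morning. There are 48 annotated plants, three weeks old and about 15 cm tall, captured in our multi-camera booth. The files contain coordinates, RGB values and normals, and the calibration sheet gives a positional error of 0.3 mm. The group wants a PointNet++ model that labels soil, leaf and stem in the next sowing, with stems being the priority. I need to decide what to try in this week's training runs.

With so few plants, my main worry is that the network will learn where their points sit. My instinct is to jitter by the calibration error, but 0.3 mm is only 0.002 of plant height, which hardly disguises a plant. I may need twenty to fifty times that. Shapes would dissolve, yet colour and normals would survive, and stem F1 could gain ten points or more. The memorisation explanation is unproven, and early stopping might reduce the benefit.

I will set aside validation and test plants, rescale to unit height and compute normals once. My loader will add fresh, unclipped Gaussian noise independently to each training coordinate, touching no other field and no evaluation cloud.

I will sweep σ through 0, 0.02, 0.04, 0.08 and 0.12 with three seeds apiece, and I must not veto anything by eye. Validation stem F1 decides, because averaging over classes would mute the effect. If it is still rising at 0.12, I will keep going. Then I will take a mid-plateau value, check that held-out loss has stopped drifting upwards, and open the test set.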